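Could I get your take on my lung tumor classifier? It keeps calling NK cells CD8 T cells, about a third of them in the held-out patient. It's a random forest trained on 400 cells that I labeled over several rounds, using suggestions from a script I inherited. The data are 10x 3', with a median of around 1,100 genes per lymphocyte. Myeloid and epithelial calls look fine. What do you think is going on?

Most likely the forest is leaning on the cytotoxic genes both types share, because at this depth the distinguishing transcripts often drop out. Check the miscalled cells as a group for CD3D, CD3E, CD3G and TRAC against KLRF1, NCAM1 and FCER1G. If they look like NK cells, train a separate T/NK classifier with recomputed PCs and scores for those two gene sets. If CD3 is widespread, suspect the held-out labels or doublets.

Also count your NK training labels, since the inherited script may rarely have suggested them. If there are fewer than about 30, or most come from one patient, add 30 to 50 across training patients, including tissue-resident NK cells with low FCGR3A, and use balanced class weights. If the script picks around a moderate uncertainty percentile, it may be skipping the T/NK boundary, so filter doublets and have it take the most uncertain cells.

If individual cells remain ambiguous, label by subcluster or call them cytotoxic lymphocytes.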